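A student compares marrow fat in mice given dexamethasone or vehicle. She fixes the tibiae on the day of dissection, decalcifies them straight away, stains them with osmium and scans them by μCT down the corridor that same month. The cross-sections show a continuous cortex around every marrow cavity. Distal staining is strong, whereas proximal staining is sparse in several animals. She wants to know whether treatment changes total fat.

1. How does sparse proximal staining arise?

Osmium marks lipid, so either little fat was present or marrow escaped through a ruptured wall, as can happen in tibiae stored for years and flown. Distal staining looks normal either way.

2. Which explanation applies here?

Her bones were processed promptly on site and their walls are continuous, so the sparse signal reflects naturally scarce fat.

3. How should she proceed?

She should include every bone, apply one threshold within the cavity, multiply voxel count by voxel volume and compare the groups as usual.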